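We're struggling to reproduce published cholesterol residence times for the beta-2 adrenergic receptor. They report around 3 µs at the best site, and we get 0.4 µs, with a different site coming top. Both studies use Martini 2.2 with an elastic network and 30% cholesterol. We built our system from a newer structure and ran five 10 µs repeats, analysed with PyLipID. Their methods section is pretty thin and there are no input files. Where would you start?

I'd start with the analysis, which alone can shift residence times severalfold and reorder sites. Check these in order:

- Rerun PyLipID with lower cutoffs of 0.475 to 0.55 nm and upper cutoffs of 0.7 to 1.0 nm, and vary the frame spacing. Use their site's residues, and check whether they multiplied Martini time by four, which would make yours 1.6 µs.
- Compare repeats and inspect the survival fits. A 3 µs estimate can rest on a few long events.
- Check whether bulky side chains at either site have swung into the membrane, since the network holds only the backbone. If one stays inward in experimental structures and atomistic runs, rerun with it restrained.
- If the gap survives, run their structure through your pipeline, since activation state, side chain packing and elastic networks alter grooves.

Meanwhile, ask the authors for their inputs, especially cholesterol topology, temperature and LINCS settings. If you find the same sites, the grooves are intact and your repeats agree, report your values with their cutoff sensitivity.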